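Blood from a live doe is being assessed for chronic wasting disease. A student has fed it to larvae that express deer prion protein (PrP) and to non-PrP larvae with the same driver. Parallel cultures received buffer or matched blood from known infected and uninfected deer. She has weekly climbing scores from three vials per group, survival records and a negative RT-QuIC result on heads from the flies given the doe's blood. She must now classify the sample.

**1. How much does the negative head result count against infection?**

It should carry no weight in the call. Flies given infected brain develop seeding along with motor decline, but those given infected blood can deteriorate and die prematurely with no detectable seeding. Even her known infected blood control is expected to be negative on that plate.

**2. How does she reach a classification?**

She regresses climbing score on age separately for each vial and treats the slopes as her replicates. After verifying that the controls behaved, she compares the doe's sample with uninfected blood within each genotype. Significantly faster decline confined to PrP flies is presumptively positive, and shorter survival by log-rank test strengthens the case. No effect in either genotype is reported as not detected. Failed controls, damage to both genotypes or disagreement between climbing and survival mean repeating the experiment.

**3. Why is a positive only presumptive?**

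The supporting evidence is limited, and there is no validated diagnostic threshold. She should seek confirmation with an independent test on material from the doe.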